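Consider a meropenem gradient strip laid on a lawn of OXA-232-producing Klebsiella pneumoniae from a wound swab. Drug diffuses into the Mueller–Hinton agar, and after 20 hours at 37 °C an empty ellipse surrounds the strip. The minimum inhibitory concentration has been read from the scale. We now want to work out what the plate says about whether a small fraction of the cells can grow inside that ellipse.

A survivor becomes visible after its lag plus roughly twenty doublings. Drug stress can lengthen both, whether a strip or a disk supplies the drug. An empty overnight ellipse therefore fits either absent or slow survivors, and is undetermined.

To distinguish them, photograph the plate and reincubate to 40 hours. Waiting also permits drug decay, so a susceptible control incubated alongside must stay clear. Same-species colonies then mean screen-positive, and continued clearance means screen-negative. This timing rests on limited disk evidence, so verify strip findings by population analysis profiling.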